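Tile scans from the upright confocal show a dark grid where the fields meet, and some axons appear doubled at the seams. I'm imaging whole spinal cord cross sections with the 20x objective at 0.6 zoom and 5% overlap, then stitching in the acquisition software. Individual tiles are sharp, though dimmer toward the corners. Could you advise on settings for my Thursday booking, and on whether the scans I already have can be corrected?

The dark grid is vignetting, because 0.6 zoom scans the dim outer edge of the field. The doubled axons probably come from distortion at that same edge, with too little overlap for reliable alignment. Both should improve greatly on Thursday:

1. Set zoom to 1.0 and overlap to 15%, going to 1.2 if the corners remain dim. Expect roughly three to four times as many tiles. Reducing the frame size to keep your present pixel size will recover much of the time.
2. Set scan rotation to zero, and check the phase correction if you scan bidirectionally.
3. Image a uniform fluorescent slide or concentrated dye solution for each channel, using the same objective, zoom and pinhole. Average about ten fields to make a shading reference.
4. Test a 3 by 3 scan over axon-rich tissue, stitching by image content as well as stage position. A consistent sideways step at every seam suggests a stage or scan rotation calibration error for the facility to fix. Mismatch mainly at the corners means you need more zoom.
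5. Save the individual tiles.

Your existing scans are probably recoverable if you kept the unstitched tiles, so check the original files:

1. Correct shading on each channel with the BaSiC plugin in Fiji, using tiles from many sections. Alternatively, take a reference at 0.6 zoom on Thursday, normalise it to its mean and divide each tile by it.
2. Restitch with Grid/Collection Stitching, with compute overlap enabled and linear blending, keeping the same positions for all channels.
3. If axons remain doubled, try affine refinement in BigStitcher, although 5% overlap limits what it can do.

If you only have fused images, you can soften the grid but can't reliably undo the doubling. I'd rescan any sections intended for axon counting or tracing, or exclude the seams consistently. For anatomical overviews alone, a 10x objective at zoom 1.0 is quicker and gives fewer seams.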